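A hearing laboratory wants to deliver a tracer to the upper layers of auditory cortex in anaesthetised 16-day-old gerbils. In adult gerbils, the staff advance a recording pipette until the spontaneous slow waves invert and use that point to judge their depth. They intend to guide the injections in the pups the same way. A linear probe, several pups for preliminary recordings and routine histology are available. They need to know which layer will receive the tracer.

**1. Why might the inversion mark a different layer in pups?**

Its position depends on which synaptic currents dominate. In hindlimb cortex of urethane-anaesthetised adult rats, delta inverts near 400 µm, in layers II–III, and is most negative in V. At days 14–16 it inverts gradually at about 750–900 µm, in layers IV–V, and is most negative in VI. The layers are already of similar thickness, but the middle-layer sinks are immature, leaving a deep generator with positive return currents above it. If gerbils develop similarly, injecting at the inversion would put the tracer well below the upper layers. Scaling an adult depth down would predict a shallower inversion, which is the wrong direction.

**2. What should the staff measure before injecting?**

They should map the inversion in their own pups, because the rat figures come from limited evidence in one area under one anaesthetic. They should record several 16-day-old gerbils under the intended anaesthetic, with the probe spanning the cortex and a distant neck reference. After aligning to the pia, they should compute mean squared voltage at 0.5–3 Hz for each contact, find the trough and confirm that simultaneous waves have opposite signs across it. The median depth and its spread describe the landmark.

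Signals may be weak and the trough broad. For a doubtful profile, they can locate the sinks with current source density, proportional to −[V(z+h) − 2V(z) + V(z−h)]/h², where z is depth and h is contact spacing.

**3. How does that depth become a layer assignment?**

They should mark the tracks and divide histological depths by the linear shrinkage factor, √(area after processing/area before). For example, if a section keeps 81% of its area, the factor is 0.9, so a boundary at 450 µm on the slide lay at 500 µm in life. Comparing the corrected boundaries with the trough identifies its layer at this age. If the inversion proves deep or variable, they should inject at a histologically checked distance below the pia.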